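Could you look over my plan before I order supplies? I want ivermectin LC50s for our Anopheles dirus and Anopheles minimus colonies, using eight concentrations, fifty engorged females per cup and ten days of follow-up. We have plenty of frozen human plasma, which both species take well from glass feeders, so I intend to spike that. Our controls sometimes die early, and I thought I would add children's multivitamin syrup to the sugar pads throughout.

The most important change is to use fresh whole blood. At a given concentration, plasma kills fewer An. dirus and more An. minimus, so it would distort your two LC50s in opposite directions while feeding and controls looked normal. You should also stop the vitamins early, because continuing them until the fast can raise the An. dirus LC50 by roughly two-thirds.

1. Give newly emerged adults 5% multivitamin syrup with 5% sucrose for 48 hours, then 10% sucrose alone. Change the cotton daily.
2. Arrange fresh blood for each feed. Both species feed poorly on whole blood that has been frozen.
3. If you must use stored samples, separate and freeze the plasma at collection, then add fresh, compatible red cells to a hematocrit of about 0.45 before feeding. For drug already in the plasma, meal concentration is plasma concentration × 0.55. Test this mixture against fresh blood at matched, partly lethal concentrations in each species, as equivalence is not established.
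4. Dilute your DMSO stock in human AB-positive plasma in amber glass, and add one part to 99 parts blood. Saline dilutions in plastic can lose much of the drug. Prepare matching drug-free controls.
5. Pilot each species separately so that your concentrations span its response.
6. Provide only water for 16–20 hours, and feed at 5–7 days old.
7. Keep engorged females on 10% sucrose and record deaths for ten days.
8. Fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), where C is concentration, b is estimated baseline mortality and h is the slope.

Brief supplementation appears to improve control survival while avoiding most of the LC50 shift, but the benefit is uncertain and the evidence covers only one syrup and one colony per species. In your first runs, include sucrose-only females from the same cohort and confirm that your syrup keeps b low without materially moving the LC50.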